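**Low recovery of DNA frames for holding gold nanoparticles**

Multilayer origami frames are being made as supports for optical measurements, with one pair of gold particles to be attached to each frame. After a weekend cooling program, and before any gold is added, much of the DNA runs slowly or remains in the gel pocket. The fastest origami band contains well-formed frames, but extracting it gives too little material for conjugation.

**Likely cause:** The frames may have formed early and spent the weekend sticking together. Extending the program is no safeguard, since elaborate designs can fold in a few hours over a narrow temperature range.

**Diagnosis:** Place about 20 µL of fresh, gold-free folding mixture in a temperature-controlled light-scattering instrument. Denature at 67 °C, then record static intensity for half an hour at each successively lower degree. Large increases reveal the folding range. Early spikes may be bubbles.

**Remedy:** After 15 minutes at 67 °C, pass through that range only. Spend 10–30 minutes wherever the trace flattened promptly and roughly an hour wherever it kept rising. Then go directly to 4 °C.

**Without an instrument:** Use a range already established for this frame. For square-lattice struts, try the same denaturation, 65 to 58 °C at 30 minutes per degree, and rapid chilling. This will miss designs that fold lower.

**Verification:** Few designs underpin this advice, so inspect a gel and image the monomers. Unfinished frames call for revisiting the range and holds. Persistent multimers call for less warm time below the range.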